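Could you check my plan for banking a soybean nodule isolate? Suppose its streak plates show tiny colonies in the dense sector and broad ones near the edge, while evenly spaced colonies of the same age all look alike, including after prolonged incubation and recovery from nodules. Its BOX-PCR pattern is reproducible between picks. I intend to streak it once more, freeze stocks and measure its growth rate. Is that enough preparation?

Yes, that is enough. Extra separation work is called for when two types keep descending from single colonies under the same growing conditions. In soybean isolates, those can be two bacteria that stay together through streaking and nodule passage.

Your size difference disappears when age and spacing are equal. Crowded colonies compete for nutrients and stay small, and their descendants do not inherit that size. With one form after long incubation and plant passage, and a consistent fingerprint, nothing points to a second organism.

Pick a well-isolated colony and streak it on your usual medium. Allow at least a week, then grow one colony in broth. Freeze several vials with glycerol according to your normal protocol, and revive one to check viability and confirm the fingerprint. In the strain record, describe the appearance of well-spaced colonies and give their age and medium.

Bank it as a single strain with one colony type, and start your replicate growth curves from that stock.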